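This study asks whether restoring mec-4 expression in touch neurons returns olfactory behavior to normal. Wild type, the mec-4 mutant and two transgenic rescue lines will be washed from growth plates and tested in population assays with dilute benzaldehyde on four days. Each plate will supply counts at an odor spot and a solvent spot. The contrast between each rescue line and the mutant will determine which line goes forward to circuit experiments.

Washed mec-4 worms remain clumped for about 15 minutes, whereas wild type disperses promptly. With immediate odor, a transgene that merely relieved clumping would give its carriers a fresher gradient and could appear to alter olfaction. Discarding animals at the origin would leave that head start intact.

All four genotypes will therefore rest on blotted, odor-free, azide-free plates for 15 minutes. Because that figure comes from experience with a single allele, we will observe each line beforehand and extend the shared wait to suit the slowest. We will then apply 1 µL of odorant opposite 1 µL of solvent, followed 5 minutes later by 1 µL of 1 M azide at each position.

After 150 minutes at 20°C, paralyzed animals in equal areas will give the index (odor − control)/(odor + control). Trapped fractions and solvent-only controls will accompany it. Treating plates as replicates and days as blocks, we will judge rescue by movement from the mutant value toward wild type, in either direction, since the mutant may score higher.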